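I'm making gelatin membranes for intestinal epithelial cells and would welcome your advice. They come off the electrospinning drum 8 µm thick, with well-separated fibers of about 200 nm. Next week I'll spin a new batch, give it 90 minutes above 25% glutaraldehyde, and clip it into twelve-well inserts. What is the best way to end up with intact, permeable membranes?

Collect roughly 175 µm of polyvinylpyrrolidone (PVP) fibers first, spin your gelatin over them, and put the whole stack through that exposure in the hood. Alone, gelatin can fuse in the moist vapor, and gentler crosslinking sacrifices durability. The PVP apparently draws off moisture as it slumps into a film, leaving the gelatin's pores and fiber size intact. That film supports the membrane while you clip it in dry, then dissolves when immersed. Quench and wash before seeding. How much protection you gain is uncertain, so also image a piece treated without PVP.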